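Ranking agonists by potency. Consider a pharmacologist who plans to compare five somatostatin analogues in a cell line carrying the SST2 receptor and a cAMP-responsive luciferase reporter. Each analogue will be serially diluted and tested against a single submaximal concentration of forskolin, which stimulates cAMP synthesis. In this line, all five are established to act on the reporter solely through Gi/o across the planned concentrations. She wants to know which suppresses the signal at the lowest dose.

A single forskolin concentration can mislead when a receptor both stimulates cAMP production through Gs and inhibits it through Gi/o. The C-terminal fragment of the receptor ADGRA3 does this in HEK293T cells, where the two effects leave a cAMP reporter nearly unmoved at 5 µM forskolin. For that reason, an uncharacterized receptor is examined at several forskolin levels, with and without Gi/o blockade, before being declared inactive.

The somatostatin experiment follows a response already known to run through Gi/o alone. There is no opposing stimulation to conceal the inhibition, and one forskolin concentration is sufficient.

The analysis is the ordinary one. Subtract background luminescence, then express each reading as a percentage of the wells given forskolin and vehicle. Plot these percentages against the logarithm of analogue concentration and fit a four-parameter logistic curve. The midpoint gives the concentration producing half of that analogue's maximal suppression, and a lower midpoint means greater potency. The pharmacologist should keep her single forskolin dose and rank the five analogues by their fitted midpoints.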